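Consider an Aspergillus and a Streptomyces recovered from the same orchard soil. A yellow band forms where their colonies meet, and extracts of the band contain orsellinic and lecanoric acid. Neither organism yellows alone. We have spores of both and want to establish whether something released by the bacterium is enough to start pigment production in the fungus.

The usual test separates the colonies on uniform nutrient agar, but the resulting dense mycelium can hide a real response, even on minimal medium.

To see why, suppose an amount Q of inducer reaches a patch containing fungal biomass B. The dose per unit biomass is roughly Q/B, and visible colour requires it to exceed some threshold T. The patch therefore colours only if B < Q/T. A blank plate could mean that nothing arrives, or simply that B is too large. Each step follows from this simple model.

1. To make B small, add no carbon or nitrogen to the bulk agar. Supply only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre.

2. Both organisms still need food, so cut two 15 mm wells. Fill the bacterium's with M79 agar and the fungus's with Aspergillus minimal agar containing 1% glucose, 10 mM nitrate and any supplements.

3. Distance lowers Q but delays contact, so try several separations.

4. Inoculate each plug with 1 µL of spores, bacterial at 5 × 10⁸/mL and fungal at 5 × 10⁶/mL. Allow about seven days at 30°C.

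5. Because Q is greatest near the source, look for yellow in the thin mycelium on that side only, before contact. If it is faint, reduce B further.

6. Starvation might cause colour when Q is zero, so confirm that the fungus plated alone spreads without yellowing.

7. Buried hyphae might bridge the gap, so repeat with the bacterium inside dialysis tubing, expecting a weaker response.

8. Other compounds are yellow too. Extract a grid of 1 cm squares, each in 3 mL of acetonitrile, acetic acid and water (79:1:20), and compare absorbance at 400 nm with both acids by LC-MS.

The dose explanation is unproven. The benefit is known qualitatively from one pairing, and nutrients may also affect pigment directly. Parallel minimal plates will show whether it helps here, though neither plate establishes what happens in soil.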